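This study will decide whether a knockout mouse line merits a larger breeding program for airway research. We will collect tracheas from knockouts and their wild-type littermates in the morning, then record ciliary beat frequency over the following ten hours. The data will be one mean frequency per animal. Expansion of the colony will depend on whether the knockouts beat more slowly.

A quick comparison could mistake waiting time for genotype. Cilia left in warm saline stop within six hours, whereas well-kept ones speed up by roughly a third over six to twelve. We will therefore dissect and hold all tissue in small, unperfused baths of 150 mM NaCl, 4.15 mM KCl and 10 mM glucose at 37.5 °C. Early evidence puts this level with complete medium for twelve-hour frequency measurements, without serum's cost or undefined contents. Littermate pairs will be recorded at equal times after dissection, and the breeding decision will rest on the within-pair differences.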